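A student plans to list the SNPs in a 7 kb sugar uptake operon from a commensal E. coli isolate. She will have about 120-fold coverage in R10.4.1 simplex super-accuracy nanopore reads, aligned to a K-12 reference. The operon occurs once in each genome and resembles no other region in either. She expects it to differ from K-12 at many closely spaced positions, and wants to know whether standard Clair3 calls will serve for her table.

Each nanopore read comes from one DNA fragment, and its original position in the genome has to be inferred by alignment. The caller then judges each site from the reads placed over it. We can work out what this operon needs by considering what goes into that stack.

Begin with a site where the isolate has a real SNP. Let e be the chance that a read from that site shows the wrong base. Let m be the fraction of the stack that comes from another locus carrying the reference base. The share of reads showing the true allele is then approximately:

f = (1 − m)(1 − e)

Next, consider the two terms. Super-accuracy basecalling makes e small, and deep coverage keeps the observed share close to f. Extra depth does not reduce m, however, so a second source of similar reads could leave the site mixed.

Such mixing is the likely reason for a known failure. In E. coli ATCC 25922, Clair3 and most other callers miss real SNPs in two long, similar repeats that differ densely from the reference, while Medaka recovers them. This is why a repeat copy needs ample matching reads anchored in unique flanks before anyone declares it identical to the reference.

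Now apply the expression to the operon. It has closely spaced variants, but it occurs once in both genomes and resembles nothing else. There is no second copy to contribute reads or draw them away. Thus m is effectively zero and f is close to one. The choice also holds whatever causes the repeat failure, because Clair3's standard calls remain appropriate in variant-dense single-copy sequence with reads of this quality.

She should therefore align the reads as planned, run Clair3 with the model matching her basecaller and her usual bacterial settings, apply her normal quality filter, and put the SNPs within the operon's coordinates into her table.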